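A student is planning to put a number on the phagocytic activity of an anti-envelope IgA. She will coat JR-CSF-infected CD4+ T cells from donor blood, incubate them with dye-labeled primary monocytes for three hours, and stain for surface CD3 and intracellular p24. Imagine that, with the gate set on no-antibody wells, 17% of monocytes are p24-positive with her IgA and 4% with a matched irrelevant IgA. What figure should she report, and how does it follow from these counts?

Start with the ways a monocyte can enter the p24 gate. Some pick up viral material regardless of antibody specificity. Call that percentage B, which the irrelevant IgA estimates. Recognition of the infected targets adds a further percentage, S. The test wells contain both contributions, so their reading is T = B + S, and therefore S = T − B.

For S to reflect the antibody's activity, the targets must support measurable uptake. That condition can fail when infected CEM-NKr cells are offered to primary monocytes, leaving T near B even for an active antibody. Reports on that line are mixed across labs, so those who use it should check it against primary targets with a known active antibody.

This student's targets come from donor blood. They are already primary CD4+ T cells, and her test wells stand well above background, so she has no target to change and no further comparison to run.

The ordinary subtraction applies, giving S = 17 − 4 = 13. She should report specific phagocytosis of 13 percentage points.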